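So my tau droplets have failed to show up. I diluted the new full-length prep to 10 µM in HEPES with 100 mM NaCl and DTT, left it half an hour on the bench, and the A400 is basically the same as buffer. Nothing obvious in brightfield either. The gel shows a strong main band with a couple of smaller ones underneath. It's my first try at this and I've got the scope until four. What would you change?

I'd lower the salt and add a crowder. Unmodified full-length tau often stays dissolved at 10 µM in 100 mM NaCl, because salt screens the interactions that drive condensation.

Set up these 20 µL mixes in HEPES at pH 7.4 with fresh DTT, counting any salt from your stock:

- Keep your current conditions and add 10% PEG 8000.
- Try 10 to 20 µM tau in 10 to 25 mM NaCl without PEG.
- Combine 20 µM tau, 25 mM NaCl and 10% PEG. This is your best bet.
- Make a PEG blank without protein.

Add PEG last, mix well and look after five to ten minutes. Use a sealed chamber at 40× or higher, with DIC, phase contrast or the condenser aperture partly closed. Focus on the glass where droplets settle, and look for spheres that fuse. Don't spin after mixing, since you'll pellet them.

If everything stays clear, recheck the concentration by A280 (about 0.16 for 1 mg/mL, or 22 µM, of 2N4R), then desalt and try 40 to 50 µM with PEG.

The smaller bands are probably tau's usual breakdown products. With a strong main band, I'd only repurify if that last attempt fails too.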